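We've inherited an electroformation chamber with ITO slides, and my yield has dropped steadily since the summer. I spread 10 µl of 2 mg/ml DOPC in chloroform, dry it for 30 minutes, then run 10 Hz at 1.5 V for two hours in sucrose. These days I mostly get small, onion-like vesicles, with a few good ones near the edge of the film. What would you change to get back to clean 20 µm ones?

I'd try new ITO slides and a thinner film first. A steady decline fits aging ITO, while onions with good vesicles at the edge suggest too much lipid, perhaps because your stock has concentrated through evaporation.

Open fresh DOPC, spread 10 µl at 1 mg/ml over about 3 to 4 cm², and dry it under vacuum for an hour. Keep your field settings, but measure the voltage at the slides, since corroded contacts are common. Finish with 30 minutes at 3 to 5 Hz to detach the vesicles.

Running old and new slides with the same fresh lipid will show whether the ITO is responsible. Tired slides can often be revived at 150 °C in air for 20 minutes. If you need vesicles meanwhile, swell them on a dried PVA film.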